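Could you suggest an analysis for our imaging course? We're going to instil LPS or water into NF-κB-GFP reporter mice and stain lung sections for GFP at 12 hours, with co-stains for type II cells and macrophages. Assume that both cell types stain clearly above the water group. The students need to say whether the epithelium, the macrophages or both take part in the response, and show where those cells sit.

You can answer this directly from the sections. Reporter staining misleads when a lung is inflamed but unstained, as can happen after carbon nanoparticles, and someone takes the blank cells for bystanders. Your stimulus is LPS, and both populations of interest stain above vehicle, so your conclusion rests on positive signal.

1. Image the LPS and water sections with identical exposure settings, and code the files so that students score them blind.
2. Choose fields systematically across each section, without looking at the GFP channel.
3. Outline type II cells and macrophages from their marker channels.
4. Set a GFP threshold for each cell type from the water group, and apply it to every image.
5. For each mouse, divide the number of GFP-positive cells of each type by the total counted of that type. Compare groups with the mouse as the replicate.

Have the students present these fractions beside merged images showing where the positive cells lie. They should conclude that both epithelium and macrophages activate the reporter after LPS.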